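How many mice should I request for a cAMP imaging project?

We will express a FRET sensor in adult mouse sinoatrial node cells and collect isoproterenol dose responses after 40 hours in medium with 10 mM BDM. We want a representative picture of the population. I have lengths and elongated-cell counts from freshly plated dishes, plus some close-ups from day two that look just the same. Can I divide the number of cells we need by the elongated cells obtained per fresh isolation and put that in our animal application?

First switch to 20 µM (S)-nitro-blebbistatin and base your yield on whole fields at 40 hours. Your calculation assumes that elongated cells stay elongated. In 10 mM BDM, they shorten and round much as in unsupplemented medium. A few remain photogenic, so your close-ups cannot reveal the loss. Ordering extra mice would only buy more of that selected minority.

The nitro compound maintains length and spindle fraction. Regular blebbistatin at roughly 6.5 µM maintains length with a modest loss of spindles, but its autofluorescence interferes with FRET. Labs do not all find the same thing, so confirm the choice before fixing your budget.

1. Pilot about three isolations, sharing each among the three drugs and a drug-free control.
2. Seed onto laminin with drug and 10% serum. Four hours later, having kept the dishes at 37°C, replace this with serum-free medium containing drug and vector.
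3. Capture random wide fields at 0 and 40 hours. Compute 100 × elongated cells / all cells, counting round ones too, and track cells per field for detachment.
4. Measure length along the midline, specifying whether round cells count. Plot length and spindle percentage on axes starting at zero.
5. Wash out the drug and compare firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 staining against fresh cells. If you have transgenic cAMP reporter mice, compare fresh and cultured isoproterenol responses too.
6. Use the pilot's decline and variability to size the morphology comparison so that it can detect a decrease in BDM.

For the application, divide the cells required by the usable, sensor-expressing cells per isolation at 40 hours, and round up. Separately calculate how many independent isolations your dose-response comparison needs. Take the larger number, multiply by mice per isolation, and add the animals for validation. Recheck the yield if you ever extend the culture.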